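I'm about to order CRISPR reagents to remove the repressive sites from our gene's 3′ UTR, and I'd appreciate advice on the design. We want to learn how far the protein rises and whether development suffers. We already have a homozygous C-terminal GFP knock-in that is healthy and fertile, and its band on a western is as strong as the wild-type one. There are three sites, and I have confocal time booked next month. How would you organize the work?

The usual approach is to edit the GFP strain and read both brightness and phenotype from it, but that risks a false negative. A slightly weakened fusion can accumulate without reaching the activity that disturbs development. Your checks leave this open, because health shows only sufficient activity and the western shows only quantity.

1. Most importantly, inject both the knock-in and untagged wild type to make identical, precise deletions, singly and together. Crossing cannot practically separate GFP from an edit so close to it. Keep both parents as controls.
2. Measure expression in the tagged lines. Divide background-subtracted mutant fluorescence by that of the tagged parent, at the same stage and in the same cells.
3. Confirm by RT-qPCR that the deletions change mRNA similarly in both backgrounds.
4. Draw your developmental conclusions from the untagged lines, grading tagged animals alongside. Similar derepression with milder defects in tagged animals implicates GFP.

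How often tags do this is unclear. If a moderate allele behaves alike in both backgrounds, you can phenotype in the knock-in thereafter. A severe allele cannot establish that.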